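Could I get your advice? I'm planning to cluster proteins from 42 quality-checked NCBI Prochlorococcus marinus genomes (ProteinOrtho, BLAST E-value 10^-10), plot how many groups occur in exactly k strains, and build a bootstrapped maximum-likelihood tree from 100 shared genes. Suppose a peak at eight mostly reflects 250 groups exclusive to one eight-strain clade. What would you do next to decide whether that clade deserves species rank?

A Prochlorococcus genome carries roughly 1,800 to 3,000 genes, so 250 exclusive groups represent about a tenth of each member's repertoire. That is substantial, although gene counts have no accepted species threshold.

The BLAST cutoff could split divergent families and create apparent exclusivity. However, an E-value of 10^-10 requires only roughly 60 to 70 bits, whereas ordinary full-length orthologues score in the hundreds. Short or rapidly evolving proteins may be missed, but erasing this peak would require most of the 250 groups to be mistakes. That is unlikely, and a translated search against the other 34 genomes can remove individual false absences.

The depth of the clade matters more. Bootstrap support saturates easily with roughly 30,000 aligned amino acids, so eight nearly identical isolates and eight members of an ancient lineage could both score 100% and produce this peak. The 16S gene changes too slowly to separate these possibilities well, since Prochlorococcus strains sharing about 97% identity there can fall below 80% across their genomes.

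The next step is therefore to calculate pairwise average nucleotide identity (ANI), with aligned fractions, for all 42 genomes, making sure the type strain SS120 (CCMP1375) is included. Values above about 95 to 96% within the eight, with a clear drop to all outsiders, support one distinct species. If that species includes the type strain, it keeps the name P. marinus. Values well below 95% within the clade, quite plausible in this group, indicate several species or a higher rank, best assessed with amino acid identity and GTDB placement. Agreement among individual gene trees, reduced recombination across the boundary and coherent ecological functions among the 250 groups would then complete the case.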